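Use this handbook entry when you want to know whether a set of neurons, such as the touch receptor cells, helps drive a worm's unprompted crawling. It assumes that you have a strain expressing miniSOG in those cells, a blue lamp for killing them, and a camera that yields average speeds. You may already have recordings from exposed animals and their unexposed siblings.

Above all, find out whether unexposed carriers crawl as fast as worms without the transgene. In touch neurons, miniSOG can cause a defect without light, making two impaired groups look reassuringly alike. Findings vary among labs, and the defect's cause, size and frequency are unknown, so test each strain.

1. Prepare carriers and background-matched noncarriers, each exposed and unexposed. These four groups separate the effects of transgene, lamp and ablation.

2. Add a mec-4 loss-of-function mutant, because a negative result means little unless the assay can detect slowing.

3. For touch neurons, use hermaphrodites on food. Males and unfed plates can conceal the lethargy.

4. Guard against vibration, stray light and temperature changes, which alter activity. Start with 30 minutes of settling and 15 of recording.

5. Calculate the transgene effect first, as unexposed carrier speed minus unexposed noncarrier speed. Give every difference a confidence interval accounting for plate and day. Do not substitute a touch test, since sluggish worms can still respond.

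6. Calculate the light effect as exposed minus unexposed noncarriers. Subtract it from exposed minus unexposed carriers to isolate what ablation adds.

7. Read the results together. With slow unexposed carriers, a null cannot show that the cells are dispensable. The slowness could also come from the insertion or background, so try independent or lower-expression lines. A null is informative when both carrier groups match noncarriers and the mutant is slow. If neither transgene nor light alone affects speed, the simple sibling comparison stands.

8. Confirm by acute, reversible silencing, which tests the cells without killing them. Express ACR1, supply retinal, and compare activating green light at about 520 nm with red at 630 nm. Include controls without retinal and without expression, and check this strain's baseline too, since it also carries a transgene.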